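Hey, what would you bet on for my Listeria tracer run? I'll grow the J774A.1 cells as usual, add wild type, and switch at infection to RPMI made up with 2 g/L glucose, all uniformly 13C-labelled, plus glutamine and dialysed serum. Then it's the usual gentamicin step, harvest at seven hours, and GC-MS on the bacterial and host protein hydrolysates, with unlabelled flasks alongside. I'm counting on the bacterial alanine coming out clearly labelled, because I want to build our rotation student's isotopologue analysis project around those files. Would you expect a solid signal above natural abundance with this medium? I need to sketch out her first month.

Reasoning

Where does the bacterial alanine come from? It is one step from pyruvate, and J774A.1 cells run glycolysis hard. With all the glucose labelled, their glycolytic intermediates should turn over early in the infection. Wild type Listeria reaches the cytosol and feeds on host compounds such as glycerol and glucose 6-phosphate. That points to a strong signal.

Could the alanine still come out nearly unlabelled? The likeliest route is that the bacteria import unlabelled alanine instead of making it. But standard RPMI contains no alanine, and dialysis removes most of it from the serum. I take your glutamine to be the plain amino acid, since the alanyl dipeptide would add some. Host protein breakdown will supply a little, but freshly made host alanine will itself carry label. So import should deliver 13C too.

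What about unlabelled glycerol from host lipids, or carbon from glutamine? Either could lower the enrichment. I doubt either could erase it. Intact three-carbon units from glucose give alanine three mass units heavier, and that is easy to see after the usual natural abundance correction.

Is seven hours long enough? I think so. Intracellular Listeria doubles roughly hourly, so most bacterial protein at harvest will have been made after the switch. Gentamicin at the usual dose largely spares cytosolic bacteria. Host protein will be mostly old, so carryover into the bacterial pellet would dilute the signal, but ordinary fractionation should leave plenty.

I would bet confidently on bacterial alanine well above natural abundance, with weaker labelling in host protein. I am less sure of the exact percentage. Run it as planned and build her month around those files. She can start with peak integration and correction on the unlabelled flasks, move to alanine isotopologues, and then compare host and bacterial aspartate and glutamate.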